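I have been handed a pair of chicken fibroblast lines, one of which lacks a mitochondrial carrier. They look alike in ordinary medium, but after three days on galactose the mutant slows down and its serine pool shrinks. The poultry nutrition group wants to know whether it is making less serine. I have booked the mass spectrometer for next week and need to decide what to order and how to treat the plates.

I need label in the precursor, 3-phosphoglycerate. Glutamine would deliver little, and galactose is metabolized slowly. Glucose gets there fast, and a defect built over days can outlast minutes of it. So I will keep the three days on galactose, add concentrated [U-¹³C₆]glucose without changing the medium, and quench triplicates at 10 and 30 minutes. If 3-phosphoglycerate labels strongly and equally, lower M+3 fractions in phosphoserine and serine indicate a downstream block. This compares routing of new glucose, not absolute flux on galactose. I cannot assume it transfers to chicken cells, so I will pilot the dose and check unpulsed pools.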